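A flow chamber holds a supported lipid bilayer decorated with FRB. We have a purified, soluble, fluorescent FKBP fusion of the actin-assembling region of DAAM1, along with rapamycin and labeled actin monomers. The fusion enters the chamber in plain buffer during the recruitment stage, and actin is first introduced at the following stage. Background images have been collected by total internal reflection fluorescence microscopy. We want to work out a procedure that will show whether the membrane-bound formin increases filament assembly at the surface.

Recruit the fusion with rapamycin alone, and confirm its arrival before adding actin. This choice follows from what limits capture.

Let C be the concentration of fusion not yet anchored, and let f be the fraction free to diffuse. With ample anchor and drug, the capture rate is approximately k × f × C, where k describes transport and binding to the surface. In a simple equilibrium model, f = K / (K + A), where A is the concentration of available binding sites on actin filaments and K is their dissociation constant.

When A greatly exceeds K, f is small and recruitment is slow. Retention by actin appears to hinder full-length DAAM1 inside cells. There, one lowers A with latrunculin during rapamycin treatment, then washes out the latrunculin to permit regrowth.

In this chamber, actin enters only after recruitment. Thus A = 0 and f = 1 throughout capture. Latrunculin would have nothing to release, and the ordinary sequence applies.

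1. Introduce the fusion without drug and record its surface intensity, which measures nonspecific binding and nearby soluble protein.
2. Supply the same concentration of fusion with 1 µM rapamycin, keeping the fusion well below the drug concentration. Image until the surface signal levels off.
3. Rinse with rapamycin-containing buffer, so that unbound formin cannot assemble filaments in solution. Confirm that the surface signal remains.
4. Introduce actin monomers in polymerization buffer with rapamycin, and begin filming immediately.
5. Subtract background and plot mean surface actin intensity against time.
6. Repeat in one chamber without rapamycin and another without the fusion, keeping the actin concentration and imaging settings fixed.

Because actin also assembles spontaneously, the quantity of interest is the excess over those controls. A reproducible excess supports assembly promoted by the anchored fusion. An assembly-defective version then helps distinguish polymerization by the formin from simple trapping of filaments.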